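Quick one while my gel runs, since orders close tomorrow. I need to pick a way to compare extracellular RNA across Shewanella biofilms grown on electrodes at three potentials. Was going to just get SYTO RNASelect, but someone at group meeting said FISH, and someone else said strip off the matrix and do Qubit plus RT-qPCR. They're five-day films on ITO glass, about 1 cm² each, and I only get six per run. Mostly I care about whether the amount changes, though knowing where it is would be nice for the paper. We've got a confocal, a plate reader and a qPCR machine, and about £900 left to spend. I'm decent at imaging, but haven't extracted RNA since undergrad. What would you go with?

I'd strip the matrix and measure its RNA with RiboGreen on your plate reader, since amount is your main question. RNASelect also stains RNA inside cells and responds somewhat to DNA, while FISH only reports the sequences you target. RT-qPCR can wait until you have a particular transcript in mind.

Order RiboGreen, RNase-free DNase, RNase A and a small cleanup column kit that retains short RNAs. That should fit within £900, but check prices before adding RNASelect for pictures. The extraction is mostly pipetting and spinning.

- Rinse each electrode gently as soon as you disconnect it, then scrape into about 300 µL of cold, RNase-free saline. Disperse by pipetting, since sonication risks lysis.
- Spin at 5,000 g for ten minutes at 4°C and pass the supernatant through a 0.22 µm spin filter. Keep the pellet.
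- Treat with DNase, clean up and elute in about 20 µL. RiboGreen also detects DNA, which is plentiful in Shewanella matrix.
- Split the eluate, treat half with RNase, and read both against the low-range standards. The difference is your RNA signal.
- Report it per cm² and per cell or unit of pellet protein, because potential will also affect growth.

Run two electrodes per potential over at least three runs, rotating positions and treating runs as your replicates. Practise on ordinary glass-grown films first to check the yield, and pool each pair if it's low. Put washed planktonic cells through the same procedure too, to estimate how much RNA your handling releases.

For location, give a fourth run to confocal imaging of unfixed films with RNASelect, treating one of each pair with RNase. If even pooled extracts are undetectable, that RNase-sensitive signal between cells becomes your semi-quantitative fallback.

If RNase barely changes the images, RNA could still be there. Matrix DNA can shield it from RNase A and FISH probes in P. aeruginosa, though Shewanella may differ. Check on practice films by giving both of a pair mild DNase I first (0.05 to 0.1 mg/mL, 30 minutes, 37°C), using a dose that leaves the matrix in place.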